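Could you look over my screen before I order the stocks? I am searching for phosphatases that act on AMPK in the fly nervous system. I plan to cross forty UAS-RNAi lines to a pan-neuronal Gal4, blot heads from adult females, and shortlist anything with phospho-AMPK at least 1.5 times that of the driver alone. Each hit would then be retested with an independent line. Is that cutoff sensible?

That cutoff could pass most of your library. Expressing a hairpin in fly neurons can lift head phospho-AMPK about two- to threefold even when it has nothing to silence. Your independent lines could repeat that rise, while undriven stocks would look reassuringly normal.

1. Most importantly, order GFP or luciferase hairpins matching the library's vector, hairpin type, insertion site and background. Cross them to your driver in every batch. An empty landing site will not do, because it expresses no hairpin.
2. Add two or three driven hairpins against genes with no expected AMPK connection, and retain driver-only and undriven flies.
3. Rear each batch together and put controls on every gel. Probe phospho-AMPK, total AMPK and a loading control.
4. Score each candidate as its normalized signal divided by the driven non-targeting signal. Test that contrast and give a confidence interval.
5. Shortlist lines clearly beyond the spread of control hairpins, then confirm them with mutants or neuronal CRISPR.

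The size I quoted rests on limited evidence from males with one driver. Divide your non-targeting signal by driver-only to learn its size in your females, and set the cutoff from your own controls.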